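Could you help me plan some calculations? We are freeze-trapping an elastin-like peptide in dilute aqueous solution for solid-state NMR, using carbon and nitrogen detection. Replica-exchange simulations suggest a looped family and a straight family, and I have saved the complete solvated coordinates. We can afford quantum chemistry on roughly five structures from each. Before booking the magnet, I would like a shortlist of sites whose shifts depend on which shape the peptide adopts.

The biggest decision is solvent, and I recommend a continuum alone. Carrying over the hydration shell looks more faithful, but with five structures you would largely be measuring where a few waters happened to sit. That variation can wipe out most of the separation between families. The continuum's bias, most familiar in amide protons, should mostly subtract out.

Start by picking a central structure from each family, plus its four closest neighbors within roughly 2 Å RMSD. Hold the first water layer rigid while relaxing the peptide with PM7, and then remove all the water.

Next, get predictions from SPARTA+, PPM and UCBShift-X. For the nuclei they handle, these cost almost nothing and are likely to distinguish your families no worse than DFT.

Then compute GIAO shieldings using COSMO at ε = 78.4. I would use ωB97X-D3/cc-pVDZ and spend no time tuning it. Should the molecule be too big, build a capped fragment around each residue, including its neighbors within 4 Å. Obtain shifts from δ = σ(reference) − σ + δ(reference).

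Rank every site, since you cannot pick winners by atom type. Use S = |mean_looped − mean_straight| / √[(s_looped² + s_straight²)/2], with s being each family's standard deviation. Shortlist values above 3.29, giving priority to sites on which methods agree. Most will miss, so look at whether a small gap or a wide spread is responsible. Be wary of amides whose hydrogen bond switches from water to peptide, and use any solution spectra only to identify systematic offsets.

Finally, this approach is thinly tested and has not worked uniformly elsewhere. Repeat several fragments with their waters and see how the gaps and spreads change. A high score does not guarantee a correct difference. Frozen samples also have real disorder that broadens lines, so compare each predicted gap with your linewidths.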